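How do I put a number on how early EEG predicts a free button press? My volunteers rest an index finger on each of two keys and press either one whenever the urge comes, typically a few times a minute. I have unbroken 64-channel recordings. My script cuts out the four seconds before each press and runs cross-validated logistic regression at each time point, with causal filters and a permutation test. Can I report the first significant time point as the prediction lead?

No, because that time may reflect how slowly your EEG patterns change. Imagine activity wandering between a left boundary and a right boundary, with a press occurring only if it touches one while a rare, independent gate is open. Its position tells you almost nothing about the next press. Yet every left press is preceded by activity near the left boundary, so looking backward gives a long rise in accuracy. Your safeguards all miss this, since the difference between the chosen epochs is real.

Here is what I would run. The first two steps matter most.

1. Return to the unbroken recording and end a window at fixed intervals, say every 250 ms, throughout each wait. Use no samples from after its end.

2. Record which hand presses next. Also assign left, right or nothing within, say, 0.5, 1, 2 and 4 seconds. Leave the test classes unbalanced, and never sort windows by their distance from the press, as that recreates the selection.

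3. Hold out whole blocks and calculate the drop in log loss relative to a model without EEG. This estimates I = H(R) − H(R|S), the uncertainty about outcome R removed by signal S. Evaluate which hand and when separately.

4. Cluster the scalp patterns and count transitions at step Δt. Take the transition matrix's eigenvalue λ of second-largest magnitude and compute the relaxation time, τ = −Δt/ln|λ|. Let held-out likelihood set the history length, and vary the cluster count to check stability.

5. Generate synthetic recordings with those dynamics, releasing presses from hand-associated states through an independent random gate at your observed press rate. If your existing script finds the same ramp there, its onset does not demonstrate an early decision.

Report only horizons that succeed in step 3. Some may, especially if waits are not much longer than τ. The recipe is data-hungry and supported by simple models rather than validation on EEG, so try it first on simulations with and without a built-in predictive signal.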